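Dear student,

What could be more harmless than a nature video? Psychologists use one as a control when inducing feelings of detachment, yet solitary viewing in a dim room produces some detachment too, and the induction looks feebler for it.

Or take PIR3.5, a compound meant as an inert counterpart to the inhibitor IPA-3. In some leukaemia cells it is inexplicably the deadlier of the pair. Each control delivers part, or more than all, of the outcome under test.

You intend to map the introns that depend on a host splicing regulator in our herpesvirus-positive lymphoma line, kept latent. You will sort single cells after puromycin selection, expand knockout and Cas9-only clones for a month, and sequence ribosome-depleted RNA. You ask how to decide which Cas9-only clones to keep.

Your controls also have an eventful history, which could carry them towards the outcome you seek. Like the video, a clone with reduced regulator would be a mild dose of the treatment. Only the most sensitive introns might stand out, leaving your map too sparse.

The analogies can't tell us that expression drops. But in one infected line, for reasons unknown, selected controls make far less of a splicing regulator than their parents, while still showing a band and supporting its essential function. So grow several controls and the parent together, and blot them against a parental dilution series with a loading marker. Keep clones near the parental level, and calculate spliced/(spliced + unspliced) for each intron in parental cells as well as clones.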